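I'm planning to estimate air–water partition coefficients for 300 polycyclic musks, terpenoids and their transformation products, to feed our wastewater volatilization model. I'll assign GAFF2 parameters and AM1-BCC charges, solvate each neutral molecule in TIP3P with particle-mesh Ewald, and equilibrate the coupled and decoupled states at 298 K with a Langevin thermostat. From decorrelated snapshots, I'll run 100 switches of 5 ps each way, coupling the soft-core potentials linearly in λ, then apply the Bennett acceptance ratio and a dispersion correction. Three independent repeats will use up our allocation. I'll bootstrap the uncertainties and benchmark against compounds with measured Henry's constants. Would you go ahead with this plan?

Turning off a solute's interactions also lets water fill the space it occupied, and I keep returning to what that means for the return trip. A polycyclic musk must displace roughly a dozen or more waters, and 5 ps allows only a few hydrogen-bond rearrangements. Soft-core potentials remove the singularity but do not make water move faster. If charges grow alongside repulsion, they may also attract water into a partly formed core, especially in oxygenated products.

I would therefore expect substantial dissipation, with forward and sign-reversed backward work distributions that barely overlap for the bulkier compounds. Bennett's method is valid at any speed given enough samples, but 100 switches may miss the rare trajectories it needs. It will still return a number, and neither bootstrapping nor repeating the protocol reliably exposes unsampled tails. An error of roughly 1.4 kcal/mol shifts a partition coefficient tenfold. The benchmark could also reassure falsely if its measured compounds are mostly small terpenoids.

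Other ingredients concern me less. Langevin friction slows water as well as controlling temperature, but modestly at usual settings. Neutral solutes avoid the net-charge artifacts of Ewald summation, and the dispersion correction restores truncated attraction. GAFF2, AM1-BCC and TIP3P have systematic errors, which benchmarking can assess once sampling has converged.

That leaves the cavity, and little budget for slower switches. Could the water start leaving sooner? I would want coupling that strengthens whenever solvent lags, which linear mixing cannot provide. Reasoning takes me only that far. Computational experiments suggest that enveloping distribution sampling supplies this feedback when its smoothness parameter s is negative and its energy offset moves. Dissipation falls moderately for bulky solutes, although transfer between force fields is untested.

I would adopt that path with your soft-core potentials. The offset should run linearly between the two end-state means of U_B−U_A, and s should start at −10kT divided by the gap's range, meaning the distance between those means plus twice each standard deviation. Count the moving offset in the work and add its final value back to the free energy. Before launching, I would verify better work overlap than with linear coupling on several large musks at 5 ps.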